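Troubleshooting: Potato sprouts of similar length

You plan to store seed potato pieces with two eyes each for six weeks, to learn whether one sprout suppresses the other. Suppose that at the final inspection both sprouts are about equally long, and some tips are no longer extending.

Final lengths contain no record of which shoot grew first. In Arabidopsis SIP1pin1smxl678 explants, one bud often dominates and halts before the second grows, masking its lead. This is not established for potato, where it would make sprouts taking turns look like sprouts growing together.

Measure both sprouts daily on fresh pieces. Plot one against the other, joining the days. Look for tracks that follow an axis and then veer toward the diagonal. If none do, use final lengths. If some do, report the tracks too, and do not equate matching lengths with weak suppression.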